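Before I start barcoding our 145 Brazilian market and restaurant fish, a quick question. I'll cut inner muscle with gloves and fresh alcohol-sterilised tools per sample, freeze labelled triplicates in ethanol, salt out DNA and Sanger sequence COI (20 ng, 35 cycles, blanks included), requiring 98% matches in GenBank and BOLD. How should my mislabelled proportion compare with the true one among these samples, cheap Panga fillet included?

My first thought is about the Panga, because there is little profit in passing off another fish as one of the cheapest, so a mismatch there would make me wonder about a mix-up. Could handling create one? Inner muscle supplies abundant DNA from the fish itself, and with fresh tools and gloves, any carryover should be a tiny fraction of the 20 ng. Alcohol does not reliably destroy DNA, but Sanger sequencing reads the dominant template, so a contaminant would need to rival the fillet's own DNA, or the true template would have to amplify very poorly. Blanks and clean traces guard against much of that. A swapped tube would escape the blanks, but each such error moves the total by at most about 0.7 percentage points per sample affected, and the spare tissue lets me check it. I would need around seven false calls to shift the result by five points, which is implausible with this handling.

I also wonder about turning sequences into verdicts. COI separates most commercial fish well, although some close relatives, such as tunas, can both exceed 98%, and Brazilian market names often cover several species. That matters for a few borderline samples, but most substitutions involve fish different enough to be obvious. I would fix the acceptable species for each name beforehand and report failed or ambiguous identifications separately, including any degraded restaurant samples.

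So I expect your measured proportion to be close to the true proportion among these 145, probably within a few samples, with no meaningful inflation from handling. The Panga will most likely come back as Pangasianodon hypophthalmus. If it gives a clean match to something else, I would re-extract a spare piece and, if that agrees, count it as real mislabelling, since cheap fillets also get swapped through supply errors or availability.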